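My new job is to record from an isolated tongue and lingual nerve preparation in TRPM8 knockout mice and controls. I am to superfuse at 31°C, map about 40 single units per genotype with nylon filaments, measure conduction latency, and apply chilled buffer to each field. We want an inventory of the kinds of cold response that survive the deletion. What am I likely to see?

An inventory is a claim of completeness, and this one would rest on 40 entries. Any short survey fills up with abundant types, while scarce ones appear only by luck, no matter how striking they are. Something I never encounter could still be 3/40 of the population, or 7.5%.

In the skin of these knockouts, mechanically mapped units give sluggish cold responses, while a separate class fires strongly and adapts quickly. Mapping can miss that class even where it responds to touch, probably just because it is thinly scattered. For tongue this is only a suspicion. If it holds, though, I'll see a list of weak responders and write that the deletion abolishes brisk cold signaling, when it doesn't.

To find out, I need to let cold locate units too, as a separate search in both genotypes. I'll move the whole experiment to 33–35°C, since a fiber with a threshold near 32°C might already be adapted in the planned bath, and speed up the superfusion. Then I'll pass a small piece of ice over the surface without contact, first making sure that this reveals cold fibers in controls. Each find gets rewarmed, cooled in a controlled ramp and tested for mechanosensitivity.

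I'll budget for 100 or more knockout nerve strands and report positives over all strands tested. Because ice favors strong responders, those units get their own column, and the percentage of cold-sensitive units comes from the mechanically mapped 40.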